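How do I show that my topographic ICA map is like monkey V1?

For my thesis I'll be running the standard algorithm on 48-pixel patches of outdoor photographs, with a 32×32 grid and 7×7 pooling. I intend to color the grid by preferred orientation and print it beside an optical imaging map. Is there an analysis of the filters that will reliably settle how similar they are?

Add a plot in visual space before making that comparison. This algorithm's grid domains break up when you position units by receptive-field center, so your pairing risks exaggerating the likeness.

Get the centers from Gabor fits, cutting anything above 12.5% normalized mean absolute error. Make an unsmoothed scatterplot with hue cycling through 180° of orientation. Measure how well nearby points agree in orientation, and compare with lots of shuffles that leave positions untouched. Then build a positive control, with synthetic domains of V1-like size and scatter sampled at your density, and test it identically.

Is this guaranteed to settle things? No. Your units may be too sparse for even the control to show up. The test can detect scrambling, but won't explain or cure it. And although V1's smooth retinotopy ought to preserve its domains, that isn't established, so scrambling isn't sufficient grounds to abandon the model.

If the control doesn't stand clear of its shuffles, leave the claim out. If it does, compare spacing and pinwheels when your clustering is similar, and write only about grid organization when yours is much weaker.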